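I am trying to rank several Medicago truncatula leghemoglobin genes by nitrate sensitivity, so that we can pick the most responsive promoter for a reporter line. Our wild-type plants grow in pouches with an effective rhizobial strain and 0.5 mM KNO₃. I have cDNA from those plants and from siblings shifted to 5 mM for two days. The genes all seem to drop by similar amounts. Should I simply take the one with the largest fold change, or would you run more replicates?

Change the baseline before adding replicates. Even 0.5 mM nitrate can lower leghemoglobin transcripts, and the most sensitive gene loses the most before your treatment starts. Your best candidate could therefore look ordinary.

1. Grow fresh plants on nitrogen-free medium from inoculation to four weeks. This matters most.
2. During the last two days, leave one set without nitrate and give the others 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl. The KCl should have little effect.
3. Collect all nodules at one age. Use gene-specific primers, in untranslated regions if necessary, and normalize to two stable references.
4. Rank the genes by expression without nitrate divided by expression at 5 mM.
5. For each gene, divide expression at 0.5 mM by expression without nitrate. A value of one half means a low-nitrate control would halve its apparent fold repression.

An understatement of around twofold is plausible, but that expectation rests on short treatments in Lotus. To judge your existing cDNA, also keep some pouches on 0.5 mM for the whole period.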